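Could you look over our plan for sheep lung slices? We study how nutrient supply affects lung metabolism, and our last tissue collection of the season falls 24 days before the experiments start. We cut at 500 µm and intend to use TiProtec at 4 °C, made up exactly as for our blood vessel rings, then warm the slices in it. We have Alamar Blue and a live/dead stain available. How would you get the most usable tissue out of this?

Plan on dropping deferoxamine and LK 614 from the lung solution, and verify that choice in sheep before the final collection. Keep these chelators for your vessels, where their protection is established.

My advice comes from limited evidence in human lung slices. There, chelators make almost no metabolic difference over 14 days, yet forfeit around half of the otherwise recoverable activity at 21 days and four fifths at 28. Sheep may behave differently, so run this pilot.

1. Rest the slices overnight and take each animal's Alamar Blue baseline.
2. Allocate 4 mm punches from each slice randomly to TiProtec alone or with fresh 100 µM deferoxamine and 20 µM LK 614.
3. Refrigerate them for all 24 days, as a shorter pilot could show a misleading tie.
4. Give them three hours at 37 °C in the same liquid, then assay triplicates for two hours.
5. Select the recipe with the greater (stored − blank) / (baseline − blank) within animals.

Don't let equal live/dead scores overrule that result. Unbroken membranes do not show that metabolism has recovered.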